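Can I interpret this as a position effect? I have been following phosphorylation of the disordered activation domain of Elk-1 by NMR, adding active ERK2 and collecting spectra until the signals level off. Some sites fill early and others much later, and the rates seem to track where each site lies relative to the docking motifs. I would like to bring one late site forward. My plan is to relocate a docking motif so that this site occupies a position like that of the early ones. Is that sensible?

Yes, go ahead and move the motif.

Position can be a misleading explanation when JNK1 acts on sites roughly 13 to 43 residues downstream of its D-motif. Distance has little effect there. Order depends mainly on the flanking sequence and the acceptor, with serine faster than threonine, so a near serine and a far threonine can give a false impression of distance control. For JNK1, position matters chiefly because upstream sites are strongly suppressed.

You are using ERK2 with Elk-1, however, where position relative to the docking motifs does govern rates. Your reading suits that system.

Relocate the motif while leaving the acceptors and their flanks intact. Run the original and new constructs at the same kinase and substrate concentrations, and compare the time each site takes to reach half occupancy. Follow all the sites, because they compete for ERK2 and favouring one may slow another.

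Findings on site order vary between labs and may not hold for every construct, so confirm in replicate time courses that your chosen site really moves forward.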